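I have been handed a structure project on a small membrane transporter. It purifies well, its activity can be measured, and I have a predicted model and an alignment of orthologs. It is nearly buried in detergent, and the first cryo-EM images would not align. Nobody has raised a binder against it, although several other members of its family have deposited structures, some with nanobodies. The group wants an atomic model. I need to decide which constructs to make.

I should transplant a nanobody-binding loop from a relative onto our protein, then enlarge that nanobody with NabFab, the universal anti-nanobody Fab. My reflex would be a BRIL fusion, but its junctions can flex even when predicted to be continuous helices. The images would then align on the Fab while the transporter blurred. Added mass has to be held rigidly to help.

First, I will search those structures for a nanobody bound mainly to one short loop. The donor must share our fold, but its function and location can differ. For an SLC25 protein, I would use uncoupling protein 1 and its loop between helices 4 and 5.

Second, I will check that our matching loop has a similar length, varies among orthologs and tolerates mutation.

Third, I will superpose the donor complex on our model and replace the whole epitope-bearing segment, probably around 20 residues. The crossovers go where the backbones coincide, in helical register and without linkers.

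Fourth, I will change nearby residues that brace the loop or contact the nanobody to match the donor, since the loop needs its surroundings to sit properly.

Fifth, I will copy the NabFab-contacting framework residues from TC-Nb4 into the nanobody, preserving its antigen contacts. That may take a handful of substitutions and a short amino-terminal trim.

Sixth, I will combine chimera, adapted nanobody, NabFab and the anti-Fab nanobody that stiffens the elbow, and freeze only once all four coelute. Undecyl maltoside is a reasonable starting detergent.

This has been shown for only one target, so I must compare expression and activity with wild type and look for detail in the transporter's helices. A sharp Fab proves little. Any map from another fiducial can check the overall conformation, and I won't treat the graft as native structure.

If there is no suitable donor, the epitope spans several loops, or our loop matters for function, I will fall back on BRIL.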